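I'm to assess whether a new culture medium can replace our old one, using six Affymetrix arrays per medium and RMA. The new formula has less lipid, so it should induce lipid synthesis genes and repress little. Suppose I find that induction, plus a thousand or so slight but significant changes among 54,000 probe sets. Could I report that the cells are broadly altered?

That claim would rest on many tiny shifts accompanying a response in one direction. Software that aligns whole distributions probably compensates for such a response by moving innocent values, some signal ranges more than others. Tight replicates then make the movement look convincing. If lipid gene induction has that effect here, I could reject a perfectly usable medium.

So I can't report it yet. RMA may leave enough intensity-dependent skew to produce most of that list. I'll first plot log2 difference against average expression, M versus A. If the trend leaves zero, I'll whittle the non-control probe sets down to 5,000 over four rounds, re-ranking and dropping those with the highest rank variance across all arrays. That one set will anchor a lowess fit, span 0.25, for each array against the trimmed-mean reference. I'll subtract the fits from all values, retest, and judge the medium on the corrected list.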